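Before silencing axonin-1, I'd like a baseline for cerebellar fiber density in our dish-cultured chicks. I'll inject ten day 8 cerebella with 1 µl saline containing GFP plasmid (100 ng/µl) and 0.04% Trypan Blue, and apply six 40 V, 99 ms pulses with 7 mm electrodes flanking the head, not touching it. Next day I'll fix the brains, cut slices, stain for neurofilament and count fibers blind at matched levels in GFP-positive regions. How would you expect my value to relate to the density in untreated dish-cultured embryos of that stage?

The comparison depends on whether the procedure itself removes or displaces fibers within a day, so I would look first at the pulses. Forty volts sounds substantial, and long pulses can heat tissue and cause damaging pH changes at the electrodes. However, the worst of that occurs next to the metal, and your electrodes do not touch the head. The voltage is spread across the head and surrounding fluid, giving a field of roughly tens of volts per centimetre, which is ordinary for embryonic electroporation. To shift your count appreciably, damage would have to extend through the sampled region. Cells expressing GFP the next day argue against such widespread killing, although they do not exclude a few local losses.

The injection could also leave a track or briefly distend the tissue. One microlitre is a noticeable volume at this age, but saline disperses quickly, and 100 ng of plasmid with 0.04% Trypan Blue is a mild load. I would expect any injury to be confined to the needle site, which you can recognize and avoid. Neurofilament also labels fibers whether or not their cells took up plasmid, so transfection efficiency will not set your count.

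Long double-stranded RNA could have nonspecific effects of its own, but there is none in this injection. That question belongs to the silencing experiment, where an unrelated RNA of similar length and concentration would address it.

I would expect your value to be about the same as that of untreated dish-cultured embryos at the same stage and anatomical level, with any procedural loss small relative to the variation between embryos. It should be a sound baseline for the silencing work. Match by developmental stage at fixation, and process a few untreated embryos alongside so that you can show the agreement directly.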